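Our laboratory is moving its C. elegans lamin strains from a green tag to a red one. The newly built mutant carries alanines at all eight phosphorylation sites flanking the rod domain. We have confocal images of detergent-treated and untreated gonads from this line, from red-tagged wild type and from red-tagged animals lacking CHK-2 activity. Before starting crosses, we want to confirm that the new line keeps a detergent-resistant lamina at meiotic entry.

We will express early meiotic rim intensity as a percentage of mitotic rim intensity within each extracted gonad, after subtracting background. This percentage will be the primary outcome, compared between genotypes with gonads as replicates and sample size set from pilot variance.

Extraction can mislead when only some of the sites are removed or a kinase defect leaves some phosphorylation. Lamin may then wash out despite impaired redistribution, and rim-to-interior ratios from untreated gonads become essential. Our line lacks all eight sites, so none remains to produce that partial state. Standard extraction answers our question, and untreated samples will serve as ordinary controls.

We will include extracted gonads that received 0.5% Triton X-100 in PBS for five minutes and 2% formaldehyde for ten, and were washed and imaged within a day. A batch will be accepted if wild type loses signal at meiotic entry and regains resistance by mid-pachytene, while the CHK-2 control retains signal. Crosses will proceed if the new line retains clearly more lamin than wild type.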